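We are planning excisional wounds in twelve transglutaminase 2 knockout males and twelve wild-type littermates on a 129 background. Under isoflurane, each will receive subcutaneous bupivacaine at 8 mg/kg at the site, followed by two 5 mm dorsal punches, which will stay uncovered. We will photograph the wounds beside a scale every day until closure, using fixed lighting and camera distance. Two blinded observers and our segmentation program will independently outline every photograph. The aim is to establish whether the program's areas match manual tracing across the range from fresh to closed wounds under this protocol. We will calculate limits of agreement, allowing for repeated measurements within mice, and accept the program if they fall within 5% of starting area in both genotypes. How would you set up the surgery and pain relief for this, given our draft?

Bupivacaine at 8 mg/kg comes to 0.2 mg for a 25 g mouse, or 80 microlitres of a 0.25% solution. That is around the usual upper limit, so it should be the total shared between both sites. It will cover the punches and the next few hours, but isoflurane leaves no lasting pain relief, and two open wounds will stay inflamed and sore well after the block fades. As drafted, your mice would be untreated through the first night and the following days.

Is there a scientific reason to withhold more? Anti-inflammatory drugs and opioids can alter healing, and might do so differently in a transglutaminase 2 knockout. That would need thought if you were measuring the gene's effect on closure. You are comparing a program with people outlining the same photograph, however, so a wound that closes a day later does so for both. A drug could matter if it removed part of the size range or greatly changed how the edges look. Daily photographs until closure will still span the range, and a short course is unlikely to transform the margins.

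The same reasoning applies to the surgery. Uncovered mouse wounds close largely by contraction, but that does not undermine a test of agreement, and splints or dressings would add edges and glare that your intended images lack. Any swelling from the injection is likewise seen by both methods. I am confident that better analgesia costs your comparison very little, though less sure how long each mouse will need it.

I would therefore keep the two uncovered punches, made aseptically on a warming pad under isoflurane once the block has taken effect. Add meloxicam at 5 mg/kg subcutaneously before surgery and continue it for about three days, identically in both genotypes, at an interval agreed with your veterinarian. Score pain that evening and at each photography session, with buprenorphine ready for any mouse that needs more. That regimen then becomes part of the protocol you validate.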